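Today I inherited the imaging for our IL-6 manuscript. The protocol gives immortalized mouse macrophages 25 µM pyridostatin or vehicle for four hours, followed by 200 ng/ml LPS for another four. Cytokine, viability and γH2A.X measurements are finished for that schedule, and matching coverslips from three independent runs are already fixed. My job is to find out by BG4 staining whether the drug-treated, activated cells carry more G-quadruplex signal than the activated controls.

I will stain the matching coverslips and compare pyridostatin followed by LPS directly with vehicle followed by LPS. For every run, that means averaging the per-nucleus BG4 intensities in each group and dividing drug by control, with microscope settings held constant.

I did pause over the LPS. When it reaches macrophages ahead of the ligand, or at the same moment, the expected gain in staining can vanish. Protocols like those need unstimulated cells to show that the compound works. Ours gives pyridostatin a four-hour head start, and an increase established that way survives later activation. The controls had the corresponding vehicle pretreatment, and the cytokines were measured on the same timetable, so nothing needs redesigning.

If the ratio is above one across the runs, I will write that G-quadruplex signal is elevated in pretreated, activated cells, without claiming that this causes the IL-6 response. If it is flat, I will check staining quality as I normally would and report what I find. The coverslips we have will do.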